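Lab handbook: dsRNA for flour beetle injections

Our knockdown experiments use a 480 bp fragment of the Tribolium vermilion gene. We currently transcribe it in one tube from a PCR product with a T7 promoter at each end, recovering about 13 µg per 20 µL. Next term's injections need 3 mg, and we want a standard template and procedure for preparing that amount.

Rebuild the template before scaling up. Inward-facing promoters typically yield severalfold less in vitro than outward-facing ones, probably because opposing polymerases interfere.

1. Clone, in order: three leftward terminators, target, leftward T7 promoter, 225 bp spacer, rightward T7 promoter, target, three rightward terminators. Each promoter now has its own copy, which provides most of the gain.
2. Verify that both copies are present, with sense on the top strand. Inverting one would make both transcripts the same strand.
3. Linearize in the backbone to keep the terminators attached. Transcribe 250 fmol per 20 µL for two hours at 37°C.
4. Treat with DNase and RNase T1, then purify. Terminators give fewer apparent multimers than run-off transcription, provided their single-stranded tails are trimmed.
5. Calculate µg as A260 × 46.5 × dilution factor × mL. Measuring after cleanup keeps unpaired RNA from inflating the answer.
6. Estimate the full-length fraction on a native gel, and scale from full-length yield.

The evidence covers few targets and conditions, so run the old template alongside your pilot.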